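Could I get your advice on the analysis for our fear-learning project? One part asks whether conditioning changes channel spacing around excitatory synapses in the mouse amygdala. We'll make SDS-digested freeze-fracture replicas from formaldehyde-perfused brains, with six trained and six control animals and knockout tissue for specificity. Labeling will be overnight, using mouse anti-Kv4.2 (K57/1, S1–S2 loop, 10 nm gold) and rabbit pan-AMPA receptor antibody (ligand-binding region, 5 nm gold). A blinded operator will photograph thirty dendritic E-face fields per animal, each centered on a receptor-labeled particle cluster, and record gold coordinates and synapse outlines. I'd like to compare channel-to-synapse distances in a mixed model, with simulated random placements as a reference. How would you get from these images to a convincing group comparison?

These distances require both labels to appear on the face you photograph. Has that been observed for each antibody, or only inferred from its immunogen? An extracellular loop suggests E-face labeling, but fracture can send different proteins to different leaflets, so it deserves a look.

What K57/1 actually does was found experimentally and cannot be worked out from topology. In fixed amygdala it labels the P-face, for reasons that remain unclear. The evidence is qualitative, but your E-face fields risk containing almost no specific channel gold.

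Before committing the cohort, inspect both faces in wild-type and knockout replicas. If the specific signal is on the P-face as expected, collect complementary replicas and transfer each AMPA-labeled synapse outline onto its matching P-face. Measure channel distances to that edge, and subtract the mean from random placements of the same particle count within the same membrane outline. Model those field scores with training fixed and animal random, reporting the confidence interval beside all twelve animal means.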